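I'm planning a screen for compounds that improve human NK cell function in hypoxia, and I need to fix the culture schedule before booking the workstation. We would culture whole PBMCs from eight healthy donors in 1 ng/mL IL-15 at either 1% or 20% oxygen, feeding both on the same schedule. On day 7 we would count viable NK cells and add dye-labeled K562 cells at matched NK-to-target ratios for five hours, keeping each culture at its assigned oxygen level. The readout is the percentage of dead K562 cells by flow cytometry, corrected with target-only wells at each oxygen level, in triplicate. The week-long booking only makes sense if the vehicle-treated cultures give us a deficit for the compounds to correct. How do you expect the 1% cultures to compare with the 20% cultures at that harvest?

A week at 1% oxygen is long enough to change what an NK cell brings to the assay. Brief hypoxia can leave killing largely intact because the cells already carry loaded granules. Over seven days, though, they have to maintain and replace their perforin and granzymes, and that depends on IL-15 signaling, protein synthesis and mitochondrial metabolism. At 20% oxygen, your modest IL-15 dose should sustain reasonable function. At 1%, I expect restricted respiration and weaker growth signaling to leave the cells less well armed.

The main argument the other way is that strongly activated NK cells can compensate through glycolysis and tolerate hypoxia quite well. But 1 ng/mL is closer to a maintenance dose, and you have no feeder line or cytokine cocktail driving that sort of activation. You also keep the killing step at the assigned oxygen level, so the cells will not get five hours of reoxygenation in which to recover.

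I would expect fewer viable NK cells from the hypoxic cultures, but that should not masquerade as poor killing, because you match ratios using the day 7 counts. An effect of oxygen on spontaneous K562 death is covered by the separate target-only wells, and the dye keeps dead PBMCs out of the target count. Other cells in the cultures may contribute to the suppression, and hypoxia may alter target susceptibility a little. Those possibilities bear on the mechanism, but they would still leave you a deficit to screen against. Donors will vary considerably, and having all eight in both conditions lets each serve as their own control.

I expect the 1% cultures to kill a clearly smaller percentage of K562 cells than the 20% cultures in most donors, with some activity remaining for compounds to improve. I am fairly confident of the direction and much less sure of the size. The schedule suits your purpose, so go ahead and book the week.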